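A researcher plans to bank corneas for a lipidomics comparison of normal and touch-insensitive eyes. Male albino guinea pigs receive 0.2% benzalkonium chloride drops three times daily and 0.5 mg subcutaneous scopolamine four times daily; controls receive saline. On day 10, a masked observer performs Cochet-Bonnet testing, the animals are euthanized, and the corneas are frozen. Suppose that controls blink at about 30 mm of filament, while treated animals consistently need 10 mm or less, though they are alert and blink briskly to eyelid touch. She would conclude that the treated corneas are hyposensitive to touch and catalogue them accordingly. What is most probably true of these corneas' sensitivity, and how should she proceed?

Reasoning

What would I expect from this treatment? Benzalkonium chloride at 0.2% is a harsh exposure that damages corneal epithelium and nerve endings. Scopolamine reduces tearing and adds to the injury. Reduced touch sensitivity by day 10 is plausible. Is the scale being read correctly? Yes, a shorter filament is stiffer, so needing 10 mm means needing much more pressure.

Could the corneas be normal or hypersensitive, with only the blink suppressed? Dry, inflamed eyes can become sensitized, and systemic scopolamine can alter behavior. But these animals are alert and blink briskly to eyelid touch. That argues against sedation, motor weakness or a general loss of the reflex.

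Could controls be blinking at the sight of the filament, while treated animals with dilated pupils miss it? That is possible with a careless approach. However, a visual response should depend little on filament stiffness. Both groups have length thresholds, and 30 mm is a believable touch threshold for a guinea pig. Could mucus or debris cushion the tip? It might add scatter, but I doubt it would consistently produce such a large pressure difference. Masking also reduces observer bias, even if the treated eyes look different.

Does possible ocular pain contradict the result? No, ongoing irritation or heightened cold responses can coexist with poor mechanical sensation. Her claim concerns only touch. Could sensitivity recover before collection? The corneas are frozen on the day of testing, so the measurement describes the banked tissue.

Nerve ending injury fits these facts better than any artifact I can construct. I am fairly confident that the treated corneas are truly hyposensitive to touch. She should go ahead and catalogue them that way. The eventual lipid differences will reflect the whole treatment, including epithelial injury, so she should describe them as associated with the sensory loss.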